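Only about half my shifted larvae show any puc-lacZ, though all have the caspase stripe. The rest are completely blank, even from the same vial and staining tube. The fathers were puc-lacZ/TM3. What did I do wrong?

Your technique is fine, and this is the ratio the cross should give. A puc-lacZ/TM3 father passes the reporter to half his offspring and TM3 to the other half. The blank larvae almost certainly got the balancer, so they have the caspase stripe but no lacZ. The usual TM3 markers, Sb and Ser, are scored in adults, so you couldn't have spotted them.

For next time, rebalance puc-lacZ over TM6B carrying Tb and dissect only the non-Tubby larvae, which are easy to pick at third instar. A GFP-marked TM3 also works if you have a fluorescence dissecting scope, and is the better choice if Tb already comes in from the mothers. Don't try to make the stock homozygous, because the usual puc-lacZ allele, E69, is recessive lethal.

Until then, dissect twice as many. Your existing samples are usable too, but identify carriers independently of the response you're measuring. In wing discs, puc-lacZ is normally expressed in the stalk and nearby peripodial cells, so exclude discs that lack this signal and keep any that have it, even if the stripe shows no induction. Leave the stalk attached when you dissect so that you can always check.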